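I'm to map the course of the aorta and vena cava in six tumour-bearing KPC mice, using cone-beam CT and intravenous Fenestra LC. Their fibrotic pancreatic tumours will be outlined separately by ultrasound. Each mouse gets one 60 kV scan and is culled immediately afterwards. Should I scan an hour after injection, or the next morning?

Imaging dose is the obvious worry, but it can't affect later tumour growth in mice culled straight away.

I'm more interested in relying on one early look, which can make something slow appear absent. Drug-tolerant Toxoplasma parasites get counted as dead that way, because they haven't yet cleared visible patches in their host cells. Fenestra LC sets a similar trap in KPC tumours: little shows at one hour, yet patches can match liver at 24 hours, and contrast lingers for six days.

But that mistake needs a target that takes time to acquire its signal. Mine is the blood inside two large vessels, and the injection puts the agent directly into it. Nothing has to cross stroma or build up. Vessels are what this agent mainly shows at one hour, and waiting only lets it leave the circulation.

I'll give the supplier's dose, scan once at one hour and trace the vessels.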